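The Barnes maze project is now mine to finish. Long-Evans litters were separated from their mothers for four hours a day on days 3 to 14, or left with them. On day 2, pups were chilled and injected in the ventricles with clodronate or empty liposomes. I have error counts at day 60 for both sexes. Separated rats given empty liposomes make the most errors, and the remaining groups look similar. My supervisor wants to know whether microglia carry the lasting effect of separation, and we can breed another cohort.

These numbers could arise in two ways. Separation might impair memory through microglia by itself. Alternatively, it might do so only in pups whose microglia have also faced chilling, a needle or a meal of liposomes. Clodronate would prevent either deficit, so I cannot yet exclude that the whole effect depends on our procedure.

My priority for the new cohort is therefore to cross both rearing conditions with no injection, saline, empty liposomes and clodronate. Comparing saline with no injection isolates the procedure, while comparing empty liposomes with saline isolates the particles.

I will collect brains from extra saline and empty liposome pups about 24 hours after injection. Average branching could miss a shift, so I will also count the percentage of unbranched microglia and take a change in either direction seriously.

For each sex and treatment, I will compute D as mean errors after separation minus mean errors after normal rearing. Differences between the Ds are my interaction contrasts, and they need confidence intervals that account for litter. Three similar positive control Ds and a smaller clodronate D would support our original idea. Excess errors confined to empty liposomes would point to the vehicle, and an excess shared only with saline would point to the procedure.

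If we add a later injection age, I will repeat the histology there, keep anesthesia the same if feasible, and see whether D replicates across vehicle cohorts. I also need serial cell counts to learn when microglia return, and a check on whether clodronate harms normally reared rats.

The second explanation is only a hypothesis with slight evidence behind it. An established deficit in uninjected 60-day-old rats of the same sex would ease my concern. Meanwhile, my summary will say that depletion prevented a separation deficit seen in rats given empty liposomes, and that this deficit may require the liposomes or the procedure.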